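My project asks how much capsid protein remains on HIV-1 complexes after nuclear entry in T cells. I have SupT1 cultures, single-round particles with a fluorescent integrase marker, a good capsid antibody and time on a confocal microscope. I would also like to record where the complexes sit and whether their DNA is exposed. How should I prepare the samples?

Prepare two sets, because revealing capsid disturbs your other readouts.

For capsid staining, ordinary fixation leaves the protein buried under host CPSF6, which looks like uncoating. Incubate live cells with the competitor PF74 at 15 µM for 2 hours at 37°C, and let them adhere to coated glass in its presence. Follow with 4% formaldehyde for 15 minutes, a wash, and ice-cold methanol for 10 minutes before rinsing, blocking and staining. Omit neither PF74 nor methanol. One alone serves for HeLa-derived cells, but SupT1 and primary CD4+ T cells take both.

Verify this by trying the treatments singly, together and not at all, and do so again for macrophages or any new cells. Check marker survival and trim the pulse as far as staining allows. Whether PF74 eliminates nuclear spots is unsettled, so count them against a DMSO control. Select spots by integrase and normalize to that control's identically stained glass-bound virions.

Keep the second set free of PF74, which can open capsids, expose DNA and evict complexes from speckles. Use it for position, DNA exposure and any higher-resolution work on integrity.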